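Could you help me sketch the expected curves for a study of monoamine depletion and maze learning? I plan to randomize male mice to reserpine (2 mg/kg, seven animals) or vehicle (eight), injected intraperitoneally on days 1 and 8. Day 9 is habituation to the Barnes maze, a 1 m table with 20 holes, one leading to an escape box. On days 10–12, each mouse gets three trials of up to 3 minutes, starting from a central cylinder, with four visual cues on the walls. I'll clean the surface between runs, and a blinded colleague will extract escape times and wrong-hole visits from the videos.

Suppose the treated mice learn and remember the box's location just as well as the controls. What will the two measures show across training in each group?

Let's put two clocks side by side. Reserpine blocks vesicular monoamine transport irreversibly, so stores recover over weeks. Our second dose lands before recovery from the first, and we train only two to four days later. At 2 mg/kg, we should expect substantial slowing and spells of immobility.

Escape time reflects movement as well as knowledge. As a rough illustration, a 3 m search at 5 cm/s takes 60 seconds. At 1 cm/s, including pauses, the same route needs 300 seconds, so our 180-second limit runs out. Even a learned 1 m route takes 100 seconds against 20, plus any delay in leaving the center.

Wrong-hole visits also require movement. A naive mouse might check roughly ten holes, a slow one may time out after three, and a motionless one scores a perfect zero.

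So we draw controls falling on both measures across days 10–12. Despite equal learning, treated escape times sit well above theirs, possibly flattened against 180 seconds. Treated errors are likely to start lower and look flatter, matching controls only where mice complete their searches. Motor recovery could also pass for learning. We should extract speed, immobility, completion rate and errors before first reaching the target, and delay training if many mice barely move.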